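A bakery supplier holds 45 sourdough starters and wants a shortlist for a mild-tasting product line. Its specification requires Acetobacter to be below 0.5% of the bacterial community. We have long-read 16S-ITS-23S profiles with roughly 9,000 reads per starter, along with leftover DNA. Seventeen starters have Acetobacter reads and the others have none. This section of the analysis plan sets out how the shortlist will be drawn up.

Shortlist a starter only after Acetobacter qPCR and total bacterial qPCR on the same DNA, with positive controls and extraction blanks, place it below 0.5% of 16S copies. For qPCR negatives, use the validated detection limit as the ceiling. Untested starters remain undecided.

Long amplicons can miss a genus that forms a tenth or more of a community, even while finding it in other samples. Neither 9,000 reads nor the seventeen positives therefore qualifies any starter. Experience varies between laboratories, so compare the two assays to see whether this workflow is affected.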